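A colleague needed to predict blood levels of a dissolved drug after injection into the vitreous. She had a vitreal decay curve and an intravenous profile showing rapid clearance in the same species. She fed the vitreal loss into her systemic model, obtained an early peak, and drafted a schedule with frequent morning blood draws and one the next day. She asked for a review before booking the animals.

The schedule assumes that drug reaches blood as soon as it leaves the vitreous. It may first cross a stage nearly as slow as vitreal elimination, so even a rapidly cleared small molecule can peak at 10–24 hours instead of 2, and about half as high. Her draws could miss that peak entirely.

She should keep her simulation and run a second with a transit amount B between vitreous and plasma: dB/dt = k1·A − k2·B. Here A is the vitreal amount, k1 is its elimination rate constant, and k2·B enters the central compartment. She should try k2 at one third of k1, equal to k1, and three times k1.

Results differ among labs, and some drugs peak early, so she must check her own drug's timing. Sampling should be dense from the first hour through three vitreal half-lives, with a tail to six. She can then fit k2 to those plasma data, holding the vitreal and intravenous rates fixed, and compare both models on rise, peak and tail. Total area cannot separate them.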